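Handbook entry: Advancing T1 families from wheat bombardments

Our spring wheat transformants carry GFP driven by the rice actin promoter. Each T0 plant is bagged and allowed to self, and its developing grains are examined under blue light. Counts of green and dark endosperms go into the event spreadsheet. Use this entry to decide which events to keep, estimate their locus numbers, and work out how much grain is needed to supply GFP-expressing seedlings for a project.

Do not approve an event from its endosperm count alone. Even with this constitutive promoter, green endosperm can accompany a dark embryo, and this also happens in families segregating 3:1.

1. Retain several independent events. Nine expressing seedlings per ten green endosperms is a reasonable first budget, but many events lose almost none and a few lose all. The figure has a narrow basis, so replace it with your own counts.
2. Isolate embryos from about 50 randomly chosen grains per event, 20–25 days after anthesis, and germinate them for a few days. Include dark grains, because they are needed for the ratios and occasionally give green seedlings. For mature grain, germinate the embryo halves.
3. Record every seedling against its own endosperm as both green (a), endosperm only (b), embryo only (c), or neither (d). This is the most important record, since matching totals do not prove that the same grains were positive.
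4. Calculate the expected supply from N green endosperms as N × a/(a+b). If there are no mismatches among n green endosperms, enter 3/n as the approximate 95% upper limit on failure, because a small sample can miss a modest loss.
5. Test endosperms and seedlings separately against 1:1, 3:1 and 15:1, since they may segregate differently. Calculate chi-square as the sum of (observed − expected)²/expected and reject a ratio above 3.84. Write "no fit" if all three fail.
6. Report the result as expressing loci. A family with several Southern bands can still give 3:1, so the ratio cannot certify a single copy.
7. Run PCR on dark seedlings, because silent carriers and plants lacking the transgene look alike.
8. Release plants only after seeing GFP in the tissue the project needs. Score their progeny as well, because expression can change between generations.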